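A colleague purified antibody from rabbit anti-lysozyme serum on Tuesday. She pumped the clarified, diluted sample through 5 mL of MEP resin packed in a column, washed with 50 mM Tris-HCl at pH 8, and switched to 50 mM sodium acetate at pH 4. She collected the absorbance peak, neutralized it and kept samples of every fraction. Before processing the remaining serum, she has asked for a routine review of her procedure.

Keep the 50 mM acetate at pH 4 and process the remaining serum the same way.

This eluent can fall short when MEP particles are eluted as a concentrated batch suspension. At around 20 mg/mL, a small, fixed portion of weak buffer may leave most antibody attached, and lowering the pH may not rescue it. There, about 0.5 M acetate can be worth its cost in purity.

Her resin, however, is packed in a column. Fresh buffer keeps arriving to acidify the bed, and the flow carries released antibody away. The conditions behind the batch problem are absent, and stronger acetate could simply put more albumin in her pool.

The next run should go as follows.

1. Equilibrate with 50 mM Tris-HCl, pH 8, until the outlet pH matches the inlet.
2. Load clarified serum at the same dilution and flow rate, within the resin's capacity. Retain a feed sample and the flow-through for the antibody balance.
3. Wash with the Tris buffer until absorbance settles, and save the wash. Avoid rinsing with water, which is reported to strip rabbit antibody from MEP.
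4. Apply 50 mM sodium acetate, pH 4, and collect fractions until the outlet reaches that pH and the peak has passed.
5. Neutralize the fractions promptly to limit acid exposure.
6. Measure antibody with a specific assay and convert concentrations to amounts. Release equals eluted antibody divided by (feed minus flow-through minus wash). Absorbance alone would count other proteins as well.
7. Examine the fractions for albumin by SDS-PAGE and pool the clean ones.
8. Clean and store the resin as its supplier directs.

Reports on MEP elution differ from lab to lab, so she should verify her own recovery by applying steps 6 and 7 to Tuesday's samples. Nothing in her account calls for a different eluent.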